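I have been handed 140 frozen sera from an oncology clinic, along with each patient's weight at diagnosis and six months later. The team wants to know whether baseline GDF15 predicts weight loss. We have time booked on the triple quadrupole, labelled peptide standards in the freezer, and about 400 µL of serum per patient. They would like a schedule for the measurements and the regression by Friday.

The regression depends on getting a small, scarce protein away from albumin. Acetonitrile can precipitate the abundant proteins and leave GDF15 dissolved. My instinct is buffered urea and a gentle 50% solvent, but that would fail twice over. Salt makes small proteins drop out at lower percentages, and 50% leaves too much albumin. Urea may keep albumin dissolved, and acetonitrile already partly unfolds proteins anyway.

So I need plain water and 60%. I will mix 100 µL of serum with 100 µL of water, add 300 µL of acetonitrile, and bath-sonicate for 10 minutes at 20 °C. After 10 minutes at 12,000 × g, I will vacuum-dry the supernatant for digestion. Levels near 1 ng/mL may also need size exclusion.

The salt evidence is only qualitative, so I will first try 45–70% in five-point steps, checking both fractions by stained gel and GDF15 immunoblot. I will also compare intact GDF15 spiked before and after precipitation, since our labelled peptides cannot correct that loss. Patient samples can wait until recovery and repeatability are acceptable.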